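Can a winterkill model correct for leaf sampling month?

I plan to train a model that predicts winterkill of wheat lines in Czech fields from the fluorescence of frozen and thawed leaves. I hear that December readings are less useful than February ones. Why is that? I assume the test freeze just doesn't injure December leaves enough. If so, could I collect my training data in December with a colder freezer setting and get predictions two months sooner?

Collect leaves in mid to late February, both for training and for later predictions. December readings mostly carry little information about survival, even after substantial frost, while February correlations reach roughly 0.4 to 0.8. The reason is unsettled. Insufficient injury is a candidate, but it could also be that the photosynthetic membranes take much of the winter to match the plant's tolerance. In that case, a colder test need not help, so treat it as a side experiment against observed survival. Build your model on February readings paired with spring winterkill scores.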